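A score with two inputs can flatter whatever is rich in the wrong one. Microbiologists rank detergent-like secretions by the halo around colonies sprayed with oil, but halos reward travel as well as potency. A strain with a very active extract can rank low, probably because its peptides dissolve poorly and remain nearby.

Psychologists, meanwhile, count choices of the poorer of two options as exploration. Once the payoffs are reversed, sheer habit produces the same choices, and the people most set in their ways can appear the most curious.

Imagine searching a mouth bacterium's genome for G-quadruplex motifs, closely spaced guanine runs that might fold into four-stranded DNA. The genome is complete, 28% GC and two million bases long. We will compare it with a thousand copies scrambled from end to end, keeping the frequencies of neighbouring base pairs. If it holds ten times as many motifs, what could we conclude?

Scrambling changes two things at once, and the resulting score cannot say which mattered. Alongside the motifs, it removes G-rich districts, where motifs readily arise by accident. Those districts boost enrichment as mobility boosts halos and habit boosts exploration, so even a tenfold excess might reflect no preference for quadruplexes.

In low-GC bacteria, such districts often span a kilobase or more, and large excesses can vanish when they are retained. Repeat the thousand scrambles within 1-kb windows, keeping each window's place and dinucleotide counts. Only if the excess survives should we report more motifs than local composition predicts.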